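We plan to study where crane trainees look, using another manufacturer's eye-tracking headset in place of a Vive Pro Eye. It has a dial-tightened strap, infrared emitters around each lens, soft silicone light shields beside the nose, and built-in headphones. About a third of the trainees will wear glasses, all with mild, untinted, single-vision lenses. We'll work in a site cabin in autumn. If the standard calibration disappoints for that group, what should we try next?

Most people would suspect distortion from strong or progressive lenses, but your trainees have neither.

Think instead about the room that glasses take up. You have pliable material close to a light source, and a stiff object being pushed in beside it. Material shoved aside has to go somewhere, and if it settles over the source, the detector loses its illumination. With infrared, the wearer can't see that the light has gone.

On the Vive Pro Eye, glasses can fold the rubber light-blocking flaps over the illuminators, sometimes without intruding on the picture, and this probably accounts for some failed calibrations. Folding them down and warming the headset generally lets wearers calibrate. Your silicone shields might behave similarly, in which case new software settings or replacement trainees would be wasted effort. That is only a suspicion, as it depends on their shape and reach.

To settle it, ease the headset over a colleague's glasses and watch from below, using a torch, to see whether a shield rides over any emitters. If so, fold it away, refit and recalibrate. Tracking should recover if that was the obstacle, and you should then do this at every fitting. Since the cabin may be chilly, also run the headset beforehand, and check that neither its lenses nor the glasses mist up when worn.

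If calibration still fails with uncovered emitters and clear lenses, try the trainee's own contact lenses, where available. For those who pass in glasses, allow for poorer accuracy and precision, and validate each eye against known targets before recording.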